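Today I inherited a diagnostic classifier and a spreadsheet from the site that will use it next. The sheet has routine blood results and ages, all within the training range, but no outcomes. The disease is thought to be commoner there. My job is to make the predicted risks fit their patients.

The number I lack is their prevalence, and this sheet cannot reliably supply it. Iterating on the scores assumes that sick and well people each look exactly as they did in training, and small departures get amplified. The plain mean stays too near the old rate. So my first request is for confirmed diagnoses on randomly selected patients, about a hundred for a ten-point margin. I will multiply everyone's predicted odds by the measured disease odds divided by the training odds, then inspect calibration on confirmed patients kept aside.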